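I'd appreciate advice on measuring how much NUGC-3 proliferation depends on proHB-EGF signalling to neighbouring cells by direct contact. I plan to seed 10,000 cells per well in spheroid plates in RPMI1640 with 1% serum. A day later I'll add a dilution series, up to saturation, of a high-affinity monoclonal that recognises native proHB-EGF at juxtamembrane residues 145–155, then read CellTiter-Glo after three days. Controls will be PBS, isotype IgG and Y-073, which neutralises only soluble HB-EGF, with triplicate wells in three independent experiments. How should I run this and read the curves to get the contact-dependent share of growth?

Residues 145–155 span the shedding site, so this antibody will probably hinder cleavage, reducing both soluble HB-EGF and the growth-promoting C-terminal fragment. It may also leave the EGF-like domain free to signal by contact. Y-073 accounts for soluble ligand but not the fragment, so subtracting its plateau cannot isolate contact signalling.

Measure shedding and blot for the fragment across your dilution series. To test contact directly, coculture HB-EGF-knockout responders with knockout cells that either lack the ligand or express uncleavable proHB-EGF, and measure responder growth separately.

These curves alone cannot give the contact-dependent share. Report them, normalised to isotype, as growth inhibition by a juxtamembrane antibody.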